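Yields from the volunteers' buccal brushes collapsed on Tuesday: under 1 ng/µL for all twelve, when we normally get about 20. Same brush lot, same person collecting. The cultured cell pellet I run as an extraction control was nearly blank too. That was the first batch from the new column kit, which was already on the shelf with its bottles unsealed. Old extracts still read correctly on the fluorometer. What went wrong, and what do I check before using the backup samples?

Suspect the new kit's wash buffer, most likely because the ethanol was never added. Someone may have opened the bottles without finishing the preparation, and a wash without ethanol strips DNA off the column. The failed cell pellet points to extraction, and the old extracts clear the fluorometer.

Check these in order:

1. Look at the wash bottles' tick boxes and liquid levels, and ask who opened them. Ethanol can also evaporate through loose caps. Replace doubtful bottles, since topping up is guesswork.
2. Confirm that any ethanol required at the binding step went in and was 96 to 100%.
3. Look for precipitate in the lysis and binding buffers, warming to redissolve it, and confirm that the proteinase K was prepared correctly.

Then extract matching cell pellets with the suspect kit as it stands, the same kit with fresh washes, and a known good kit. If fresh washes restore the yield, you have your answer. If only the good kit works, set the new one aside and contact the supplier.

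Use the backups only once a pellet and a spare brush from a colleague give normal yields, and start with two or three. If you still have Tuesday's flow-throughs or washes, keep them, as the DNA may be recoverable.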